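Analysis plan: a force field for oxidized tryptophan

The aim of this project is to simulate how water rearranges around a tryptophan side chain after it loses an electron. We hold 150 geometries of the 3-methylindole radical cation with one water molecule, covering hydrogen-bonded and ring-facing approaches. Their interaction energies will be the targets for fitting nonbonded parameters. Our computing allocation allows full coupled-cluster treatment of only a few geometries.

Errors in the targets will pass into the fitted parameters, so we fix their definition first. We will use Hartree–Fock plus London dispersion (HFLD):

ΔE_int = E_UHF(complex) − ΣE_UHF(fragments) + E_disp

The first two terms will be counterpoise-corrected unrestricted Hartree–Fock (UHF) energies. Only E_disp requires a restricted determinant, for which we will use quasi-restricted orbitals (QROs). Taking everything from that determinant would be convenient, but for aromatic radical cations with water it can add several tenths of a kcal/mol of error. MP2 will play no part in this choice, because it can favor the opposite reference.

We will record ⟨S²⟩ for all complexes and the radical fragment. Only strong contamination, with roughly 0.2 above 0.75 as a warning, will prompt additional QRO and restricted open-shell totals.

Calculations will use TightPNO, TCutPNO = 10⁻⁸ and aug-cc-pVTZ/aug-cc-pVQZ extrapolation. The preference for UHF rests on limited evidence, so we will check each binding motif against DLPNO-CCSD(T) before fitting. That method will replace HFLD wherever its energy decomposition shows a large nondispersive correlation term.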